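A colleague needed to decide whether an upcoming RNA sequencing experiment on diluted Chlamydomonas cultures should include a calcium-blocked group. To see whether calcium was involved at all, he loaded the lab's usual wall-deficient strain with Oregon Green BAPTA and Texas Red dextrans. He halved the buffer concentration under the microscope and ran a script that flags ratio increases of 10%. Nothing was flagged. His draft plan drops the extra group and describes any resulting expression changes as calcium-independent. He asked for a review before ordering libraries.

The plan should wait, chiefly because of the strain. Wall-deficient cells can lack hypo-osmotic calcium spikes that appear in half or more of walled cells. Freer swelling sounds helpful, but this alga manages its volume with contractile vacuoles, and the wall seems to have little effect on water entry. Wall-membrane contacts might aid sensing, although the evidence is sparse and other strain differences could be responsible. His mild dilution and high cutoff could each have produced a blank result too.

He should repeat the imaging as follows.

1. Use a walled wild type, with the original strain alongside to check the difference directly.
2. Deliver both dyes biolistically, allow two hours for recovery and choose motile cells.
3. Perfuse attached cells at 3 ml/min in 5 mM HEPES (pH 7.4), 1 mM KCl and about 300 µM free Ca²⁺.
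4. Switch rapidly to deionized water with 50 µM CaCl₂. If calcium and pH must stay constant, as is sensible for expression work, instead acclimate for an hour in buffer plus 100 mM sucrose. Then switch to tenfold-diluted, sucrose-free buffer with calcium and pH matched.
5. Acquire 3-5 frames per second and analyse cell bodies separately from flagella.
6. Smooth the green/red ratio with a Savitzky-Golay filter (window 5, order 2) and divide by an asymmetric least squares baseline.
7. Flag values over 1.03 for at least two consecutive frames, testing unstimulated traces for false alarms. Typical spikes rise only about 6%.
8. Look for roughly four two-second spikes in a responder's first minute. Confirm that removing external calcium with EGTA, or adding 10 µM ruthenium red, largely abolishes them.
9. Give flat wall-deficient cells 120 mM NaCl to test the dye. Report zero responders among n cells with a 95% upper bound of about 3/n.

He should then sequence the walled strain under the validated shock and keep the calcium-blocked group. That comparison is what tests whether expression depends on calcium.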